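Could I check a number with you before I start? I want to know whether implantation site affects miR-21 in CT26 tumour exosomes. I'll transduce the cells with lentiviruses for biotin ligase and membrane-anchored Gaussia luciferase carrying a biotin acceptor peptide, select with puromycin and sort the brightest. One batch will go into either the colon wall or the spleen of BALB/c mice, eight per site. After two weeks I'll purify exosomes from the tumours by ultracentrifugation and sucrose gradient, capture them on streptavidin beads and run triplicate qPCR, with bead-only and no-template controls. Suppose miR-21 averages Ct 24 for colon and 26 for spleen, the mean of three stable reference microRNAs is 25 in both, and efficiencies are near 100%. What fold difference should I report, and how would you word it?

The arithmetic gives a ΔCt of 24 − 25 = −1 for colon and 26 − 25 = +1 for spleen. The two-cycle difference corresponds to fourfold at near 100% efficiency, so the question is whether anything besides site could produce it.

One possibility is that strong expression of a membrane tag changes how many vesicles the cells shed or what they carry. However, both sites receive the same sorted batch, so a general effect of the tag is shared, and your reference microRNAs correct for the amount recovered. To create this result, the tag would have to shift miR-21 relative to three other microRNAs about fourfold more at one site than the other. That is unlikely for a surface reporter with no designed RNA-binding activity.

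Host vesicles could also carry over, since stromal and immune cells contain miR-21 and differ between these organs. But only the tumour cells make the biotinylated surface tag, and capture follows a gradient purification. Even if the contaminating material occurred only in colon samples, it would have to supply about three quarters of their miR-21 to explain the whole difference, while leaving the references unchanged. That is improbable with well-washed beads and clean controls.

I would report fourfold, calculating ΔCt for each mouse and converting the confidence interval for the group difference to the fold scale. You could write: "miR-21 abundance, normalised to three reference microRNAs, was fourfold higher in affinity-captured exosomes from reporter-labelled CT26 tumours in the colon wall than in those from the spleen, two weeks after implantation (ΔΔCt = −2; 95% CI for fold difference, X to Y; eight mice per site)." That wording correctly describes relative abundance, without implying copies per exosome or total secretion.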